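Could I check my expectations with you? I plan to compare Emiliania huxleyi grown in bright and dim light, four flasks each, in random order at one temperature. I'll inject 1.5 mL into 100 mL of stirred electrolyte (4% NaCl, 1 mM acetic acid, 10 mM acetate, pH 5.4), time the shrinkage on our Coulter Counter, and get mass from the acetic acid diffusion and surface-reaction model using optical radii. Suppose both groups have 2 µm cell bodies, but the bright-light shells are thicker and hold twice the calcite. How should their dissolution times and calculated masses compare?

The two groups will not dissolve at quite the same rate, because a thicker shell presents a larger surface and draws acid from a larger volume. Taking 2 µm as the body radius, suppose the dim-light shell extends to 2.5 µm. Doubling its volume at equal porosity takes it to about 2.85 µm. Dissolution time scales with shell thickness under surface control, giving a ratio near 1.7, and with the difference of squared radii under diffusion control, giving about 1.8. Your model accounts for this, provided each group gets its own optical radii.

One error that might not cancel is acid consumption, since the cultures may differ in alkalinity and calcite load. However, 1.5 mL of seawater medium brings roughly 3 to 4 µmol of alkalinity against 100 µmol of acetic acid, and even a dense culture adds only around a micromole of calcite. The difference between groups should shift rates by a few percent at most.

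Shell architecture could also differ, changing the reactive area or causing coccoliths to detach before dissolving. To erase a twofold difference, though, the thicker shells would have to lose material nearly twice as fast as modelled. That is unlikely for the same kind of coccolith, especially where acid delivery partly limits the rate.

Expect the bright-light cells to take somewhat less than twice as long, roughly 1.7 to 1.8 times for these illustrative dimensions, and to shrink to the same final size. Their calculated calcite mass should be about double.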